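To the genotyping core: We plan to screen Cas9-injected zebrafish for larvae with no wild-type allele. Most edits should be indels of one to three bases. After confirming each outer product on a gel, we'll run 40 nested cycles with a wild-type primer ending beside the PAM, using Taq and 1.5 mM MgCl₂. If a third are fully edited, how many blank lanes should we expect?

Reply: Failed extractions won't create false blanks, since you confirm every outer product. My concern is that you count a slightly handicapped reaction as no reaction. Small defects often leave some activity, which a powerful readout magnifies. In yeast, a supposedly dead enzyme can still halt growth when overproduced, probably through leftover catalysis.

Your mismatched primer is the weakened component, and forty cycles supply the magnification. I suspect you'll see fewer than a third blank, and discard good larvae.

Test temperature and magnesium on wild type and known one-base mutants first. Hotter annealing can suffice at 16–30 cycles, but labs' results differ. Titrate MgCl₂ from 0.75 to 1.5 mM and work just above where wild type fails, provided mutants stay blank. In mice, 0.8–1.0 mM can suppress indels through 45 cycles while detecting about 1% wild type, but verify that in your fish.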